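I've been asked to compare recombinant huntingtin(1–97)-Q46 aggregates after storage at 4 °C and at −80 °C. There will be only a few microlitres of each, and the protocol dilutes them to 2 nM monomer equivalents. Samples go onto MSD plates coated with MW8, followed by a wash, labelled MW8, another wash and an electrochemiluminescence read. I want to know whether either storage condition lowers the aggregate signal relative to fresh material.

Seeing 2 nM beside MW8/MW8 makes me think about sensitivity. In TR-FRET, that pair detects nothing from these aggregates below roughly 40 nM, and I would need several hundred nanomolar to 1 µM to make a useful comparison.

But this protocol uses washed MSD plates. In that format, the same antibodies detect the same aggregates at over a thousandfold lower concentration, down in the picomolar range. Low nanomolar samples are right for it, and 2 nM leaves room to see a substantial loss during storage. Raising the concentration would only use up material I can't spare.

So I need the ordinary things: even resuspension before pipetting, identical dilution steps for each condition, replicate wells, buffer blanks and a standard curve made from fresh aggregates. Putting everything on one plate will keep plate differences out of the comparison.

I'll run the samples at 2 nM as written, read them against the fresh standard, and report each storage condition as a percentage of the fresh material.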